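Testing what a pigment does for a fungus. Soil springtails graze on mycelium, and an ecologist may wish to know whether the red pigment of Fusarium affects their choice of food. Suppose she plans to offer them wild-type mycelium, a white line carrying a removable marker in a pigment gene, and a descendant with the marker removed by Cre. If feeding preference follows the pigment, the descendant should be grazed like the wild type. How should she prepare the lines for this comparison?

The feeding test depends on the descendant having regained its pigment. Cre leaves a 34 bp loxP scar, and in a short Fusarium intron this scar can substantially impair gene function even though the splice signals are intact. A descendant that stays pale might be grazed like the white line, suggesting wrongly that something other than pigment explains the preference.

The most important step is therefore the choice of site. Place a loxP-flanked HSVtk-nptII cassette just upstream of the start codon, beginning at 7 bp. The cassette switches the gene off there, and its scar allows much better recovery. Select on 30 mg/L G418, confirm integration and loss of colour, and single-spore purify twice.

To remove the cassette, PEG-transform 100 µL of protoplasts at 10^8/mL, using about 5000 units of Cre instead of DNA. Include a control without Cre. From the finished mixture of about 6 mL, plate 600 µL in 15 mL of regeneration medium. Two hours later, add a 15 mL overlay containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU). After 4 to 7 days, transfer colonies to minimal medium with 12.3 µg/L FdU. Pick generously, since up to about half fail to grow. Most survivors have excised correctly, and a three-primer PCR distinguishing wild-type, disrupted and excised alleles identifies them.

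Results differ between labs, and the advantage of the upstream site is known from colour on minimal agar, so check recovery under the conditions used to grow the springtails' food. Set equal plugs of excisants beside the wild type and the white parent, and compare both when colour appears and how strong it becomes.

Expect the upstream excisants to be largely restored, and take those into the feeding trial. If they colour late or weakly, rebuild at another site or by scarless replacement before offering them to the animals.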